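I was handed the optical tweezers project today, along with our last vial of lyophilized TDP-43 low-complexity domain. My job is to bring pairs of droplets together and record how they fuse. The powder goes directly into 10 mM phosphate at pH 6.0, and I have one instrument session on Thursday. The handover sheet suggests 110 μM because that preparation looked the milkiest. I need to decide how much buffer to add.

Milkiness reflects the size and number of droplets, and it cannot tell me whether they fuse. Near 110 μM, this domain can stall as submicrometer droplets that merely stick together. Going higher could even make it clearer, which I might mistake for being close to saturation.

With one attempt, I will aim for about 40 μM, where I can hope for fusing droplets a few micrometers across. At half that, mergers may be only occasional. This guidance comes from qualitative work on one tagged construct, so I will inspect a drop before loading the chamber.

If the material stretches, I will bracket it with 20 and 80 μM, comparing size and the fraction of successful contacts at equal ages. I must bring each to the same final pH, since the powder carries acid.

Should pairs refuse to merge, I will dilute with the same buffer and wait several minutes for growth before blaming aggregation. I will also follow an aliquot with thioflavin T and keep only recordings made during the lag phase.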